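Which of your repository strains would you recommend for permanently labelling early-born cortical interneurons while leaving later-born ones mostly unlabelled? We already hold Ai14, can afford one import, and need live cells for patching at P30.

I'd import the Dlx1/2-CreER transgenic line, made with the I12b enhancer. It is active in cells around their final division and largely spares the stem cells, so an early pulse with Ai14 marks an early cohort brightly enough to patch at P30. Check current availability, since recovery from frozen stock adds months.

1. Cross driver males to homozygous Ai14 females, counting noon on plug day as E0.5.
2. Gavage once with 1 to 2 mg tamoxifen in corn oil at E10.5. Try E9.5 for the very earliest cells, or E11.5 if labelling is too sparse.
3. Have foster mothers ready and caesarean delivery covered by your protocol, because tamoxifen often disrupts labour.
4. In pilot litters, give EdU at E14.5 or E15.5. Few tomato cells should carry it. Include an oil-only litter, since Ai14 can recombine without tamoxifen.

Expect sparse cells, mainly somatostatin and parvalbumin types in layers 5 and 6, so check their density in fixed P30 sections before scheduling recordings.

If that line is unavailable, Ascl1-CreERT2 also captures cells near their birth, though it labels some glia and other neurons. Nkx2.1-CreERT2 is better when medial ganglionic eminence origin matters more than birthdate, but I wouldn't spend your one import on it, because labelled progenitors pass tomato to their later-born daughters.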